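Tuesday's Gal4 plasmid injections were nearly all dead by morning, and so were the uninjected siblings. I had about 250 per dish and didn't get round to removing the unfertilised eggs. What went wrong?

Most likely the dishes fouled overnight. At 250 per dish, with unfertilised eggs rotting among them, microbes multiply and oxygen runs short, so each death encourages more. Since the uninjected siblings died too, there's no reason yet to blame your plasmid or injections.

For the next round, keep 50 to 60 embryos per 90 mm dish in about 30 to 40 ml of fresh E3 at 28.5°C. At four to six hours, remove anything opaque, burst or uncleaved and move the rest into clean medium. Good embryos will have a smooth cap of tiny cells, spreading over the yolk by the later time. Sort again first thing next morning, then daily. If time is tight, keep fewer eggs and split them straight away.

There are three other possibilities, in this order:

- The clutch may have been poor. Suspect this if many eggs are cloudy when laid or fewer than about 70% cleave. Use three or so pairs and keep their clutches separate.
- The medium may have been wrong or contaminated, for example with undiluted stock, bleach or detergent. Make fresh E3, use new dishes and rinse the eggs well in a strainer.
- The embryos may have overheated or chilled. Check the incubator with a separate thermometer, and ask whether anyone else lost embryos on Tuesday.

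Your uninjected controls will separate these overnight. Keep 50 from each clutch in your own medium and incubator, and give 50 to a colleague to raise in theirs. If all thrive, it was probably fouling. If one clutch dies in both places, change the parents. If only yours die, borrow their medium and incubator space while you test each of yours.

If the controls recover but injected embryos still die, repurify the plasmid and compare 3, 10 and 25 pg per embryo through day 5, since excess DNA and strong Gal4 expression can both be toxic. Ubiquitous Gal4-VPR with Tol2 can be lethal even at low doses, so if that's your construct, switch to the better tolerated QF-VPR with a QUAS responder, or try an inducible or tissue-specific promoter. I'd repeat the injections rather than rely on Tuesday's survivors.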